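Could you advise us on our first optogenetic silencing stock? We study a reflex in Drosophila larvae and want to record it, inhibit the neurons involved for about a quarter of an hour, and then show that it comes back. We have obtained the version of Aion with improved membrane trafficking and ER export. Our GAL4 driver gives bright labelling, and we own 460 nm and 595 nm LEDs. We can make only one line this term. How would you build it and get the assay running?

The usual choice is to put the best-trafficked opsin in the strongest vector, and its flaw is that the two gains together can overshoot. Your version gets to the membrane efficiently and so requires less expression. At 20×UAS it can impair a larval response before activation, which would undermine both your initial recording and your claim of recovery.

Build your one line in a 5×UAS vector. I suggest pUAST-attB inserted at attP2. Leave out boosters such as Syn21 to be safe, and do not count on Kv2.1 soma targeting to help as it does in rat neurons.

Devote your first session to the unilluminated reflex. Rear the experimental larvae in darkness with retinal, and test them beside each parental control and the same genotype without retinal. This is the most important check, because a line with a damaged reflex may still give a persuasive light effect. If your larvae differ from controls, make sure no light is reaching them, and then reduce expression. If they match, move on.

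Set the blue LED to 0.08 mW/cm² at the animal and illuminate for 30 seconds. The channels close so slowly that they build up in the open state, making bright light unnecessary. Consider stronger expression only if inhibition is inadequate in a line whose baseline is normal.

Use fresh groups at several delays, including 15 minutes. Channel opening decays approximately as exp(−t/τ), with τ close to 15 minutes, but you need to establish how long your own reflex stays suppressed. In another group, apply 595 nm at 7 mW/cm² immediately after the blue light and test for recovery.

Keep the line if it resembles controls beforehand, remains clearly suppressed for your whole interval and recovers after the reset. Look for a reduced reflex, as complete loss is unlikely. The baseline problem is documented for only this opsin in one circuit, so let your controls have the final say.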